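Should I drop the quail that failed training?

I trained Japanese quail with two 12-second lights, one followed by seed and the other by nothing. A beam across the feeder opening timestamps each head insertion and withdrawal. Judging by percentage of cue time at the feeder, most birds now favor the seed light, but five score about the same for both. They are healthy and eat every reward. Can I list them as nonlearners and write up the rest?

Best answer: Check their other behavior first. A bird can know which light pays and show it by arriving sooner or bobbing in repeatedly, while barely changing its total time. Identically trained animals can differ in style and can switch during training.

From your timestamps, get three numbers per trial: entries, percentage time, and 12 seconds minus first-entry latency. Trials without feeder activity get zeros. Choose one latency rule for birds already inside at onset.

For each bird, pool both lights and all sessions, z-score each measure, and run a principal component analysis without cue labels. Fitting birds separately lets each have its own weights. Point the first component toward stronger approach, then average its scores by light and session. Report these alongside all three raw measures.

This approach comes from one laboratory's rodent work, and its false-positive rate is untested. Check that each quail's score follows its clearest raw measure, since it can also pick up drift across days. Only call a bird a nonlearner if every measure agrees.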